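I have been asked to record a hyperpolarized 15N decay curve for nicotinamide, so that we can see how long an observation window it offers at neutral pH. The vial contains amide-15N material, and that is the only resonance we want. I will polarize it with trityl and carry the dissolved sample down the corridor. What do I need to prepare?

The usual first choice would be neutral D2O and a prompt transfer, so I should think about whether anything rules that out.

I remember that nicotinamide's ring nitrogen can be troublesome. In at least one setup it loses its signal in neutral transit, D2O included, and needs pH 12–13 to arrive polarized. Labs differ on that, so for a ring experiment I would compare basic and neutral transfers on our equipment.

My label is on the amide, though, and I am detecting nothing else. That nitrogen survives transfer in neutral D2O. Going through base would only add an acid step, extra delay and some risk of hydrolysis.

I will therefore make up neutral D2O buffer, center the acquisition on the amide resonance and calibrate a small flip angle. After dissolution I will carry the sample over promptly and collect spectra at fixed intervals. Then I will fit the decay, correcting for the polarization used by the pulses, and note the solvent and final pH with the result. I am going ahead with neutral D2O.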